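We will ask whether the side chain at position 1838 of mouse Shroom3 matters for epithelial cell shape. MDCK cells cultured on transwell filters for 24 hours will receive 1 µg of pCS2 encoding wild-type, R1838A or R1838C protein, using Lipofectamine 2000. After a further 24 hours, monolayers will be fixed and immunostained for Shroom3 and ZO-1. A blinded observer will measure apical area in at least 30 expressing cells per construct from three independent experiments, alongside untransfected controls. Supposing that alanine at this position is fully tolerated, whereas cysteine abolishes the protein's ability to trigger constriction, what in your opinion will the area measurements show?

I'm picturing what an active construct does here. Shroom3 recruits Rho-kinase to the apical junctions, myosin contracts, and an expressing cell shrinks its ZO-1 outline against its untransfected neighbours. Patchy transient transfection suits this, because those neighbours can yield.

If I imagine getting the wrong answer despite normal-looking controls, the likeliest blind spot is dose. Equal DNA doesn't guarantee equal protein, and untransfected cells say nothing about that. Could scarce R1838A look inactive, or could dose hide the difference from R1838C? The alanine protein would have to fall below the level needed for constriction while still staining clearly enough to be scored. That seems unlikely for a fully tolerated substitution in the same strong expression vector. Cells are chosen individually for Shroom3 staining, so transfection efficiency largely drops out, and the wide range of expression within each filter should overlap between constructs. Extra R1838C wouldn't restore an abolished activity. Comparing cells of similar brightness in the existing images would confirm that its failure isn't simply low abundance.

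I also wonder about cell selection, since constriction concentrates apical staining and makes active cells conspicuous. That might inflate the effect somewhat, but it couldn't plausibly make an inactive construct resemble wild type across a set of cells. Scoring every clearly expressing cell in each intact field keeps it small.

I expect wild-type and R1838A cells to have similarly and markedly reduced apical areas, while R1838C cells remain about the size of untransfected controls, probably with the protein still at apical junctions. I'd read that as showing that the arginine side chain itself is dispensable for constriction in this assay, but that the position doesn't tolerate every replacement. Cysteine would be doing something harmful of its own, perhaps through its thiol or local packing, which area measurements alone wouldn't distinguish.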